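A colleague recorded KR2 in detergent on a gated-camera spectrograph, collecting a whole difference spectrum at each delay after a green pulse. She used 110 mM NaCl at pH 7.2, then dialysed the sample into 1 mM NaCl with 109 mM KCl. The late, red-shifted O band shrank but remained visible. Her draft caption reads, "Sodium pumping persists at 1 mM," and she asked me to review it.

The dialysis buffer contains about a hundred potassium ions for every sodium ion. KR2 pumps potassium weakly at that concentration, whereas 1 mM sodium alone gives almost no O near neutral pH. Her band probably comes from potassium, and recording whole spectra does not remove the ambiguity. I recommended the following work, with the first two steps taking priority.

1. Prepare a third sample in 1 mM NaCl plus 109 mM N-methyl-D-glucamine (NMG) chloride. This bulky cation is not transported. Match pH, ionic strength, protein and excitation across all three samples.
2. Assign the excess of the KCl band over the NMG band to potassium. Check that it grows as potassium replaces NMG at fixed sodium.
3. Establish pumping by whole-cell voltage clamp, changing the pipette solution because the pump draws from inside. Trafficking signals at both termini help if currents are tiny.
4. Fit two exponentials to the light-off decay and combine their amplitudes and time constants as τ = (A₁τ₁ + A₂τ₂)/(A₁ + A₂). Below saturation, added substrate should increase stationary current and shorten τ.
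5. Probe protons with internal pH from 6 to 9 at low sodium, alongside a known proton pump. Expect KR2's stationary current to stay level. A loss in external acid without slower kinetics may be inactivation.
6. Compare the spectra with flash-induced currents at the same sodium and pH, weighting each component by its charge, Aτ. Alkaline pH can enlarge O with little change in current kinetics, so band height cannot measure pumping. Nor would a missing band in NMG demonstrate proton transport.

Findings differ between laboratories, and a general salt effect remains possible, so she needs these matched controls on her own sample. Residual sodium may matter at alkaline pH, and very high-affinity proton transport is not excluded. For now, her caption should simply describe the band and name both salts.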